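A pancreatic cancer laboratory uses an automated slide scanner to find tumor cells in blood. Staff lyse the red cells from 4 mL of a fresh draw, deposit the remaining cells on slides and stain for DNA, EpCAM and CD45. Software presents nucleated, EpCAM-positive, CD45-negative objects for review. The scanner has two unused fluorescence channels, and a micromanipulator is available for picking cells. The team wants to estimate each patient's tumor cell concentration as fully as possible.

**Question 1. Which tumor cells never reach the reviewer?**

Besides EpCAM-negative cells, the software hides any tumor cell carrying CD45. Tumor cells can gain this protein from leukocyte vesicles without transcribing its gene. A rule that rejects CD45 loses them on a slide just as it does in a cytometer. The share may be a sizable minority, but it varies so widely that the team must measure it in its own samples.

**Question 2. How should staining and selection change?**

Use one free channel for a lineage pool of CD3, CD14, CD16, CD19, CD20 and CD56, dropping any marker the tumor itself expresses. Use the other for a fixable viability dye, applied before fixation. CD45 stays in its own channel.

Select single, nucleated cells that were alive at staining, including those as small as leukocytes. Set the EpCAM cutoff with fully stained healthy blood and fluorescence-minus-one slides. Then send every EpCAM-positive cell to one of three galleries. Gallery A holds lineage-negative, CD45-negative cells, B holds lineage-negative, CD45-positive cells, and C holds lineage-positive cells.

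Gallery C matters because pancreatic tumor cells in blood can carry CD16 along with CD45. Deleting it would lose tumor cells again, while accepting it wholesale would count cells that are not tumor.

**Question 3. How do the galleries become a defensible count?**

Inspect B and C for touching or overlapping leukocytes. Where possible, pick cells from each gallery and compare their copy-number profiles with the patient's leukocytes, which should be flat. Alterations support tumor origin. This check is valuable because genomic evidence for such cells remains sparse. Pick spares, as most may fail sequencing.

The concentration per mL is (A + B + verified C) / 4, after removing doublets. Process 4 mL of healthy blood identically and report each gallery with its background. Only A fits the conventional definition, so established prognostic cutoffs do not carry over to the sum.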